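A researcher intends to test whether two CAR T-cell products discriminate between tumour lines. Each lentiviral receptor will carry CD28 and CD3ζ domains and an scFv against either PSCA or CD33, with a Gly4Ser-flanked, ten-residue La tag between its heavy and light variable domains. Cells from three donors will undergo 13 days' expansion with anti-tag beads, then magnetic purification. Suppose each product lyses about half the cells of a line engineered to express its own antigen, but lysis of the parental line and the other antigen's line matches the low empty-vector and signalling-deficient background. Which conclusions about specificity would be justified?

During expansion, each T cell repeatedly meets beads that cross-link its receptor through the La tag, triggering CD28 and CD3ζ signalling. It is then magnetically sorted and transferred to targets, possibly still activated and carrying some bound antibody.

Lingering activation could cause indiscriminate killing. To explain the result, however, it would have to produce about 50% lysis of one line while sparing its parent, with the preference reversing between products. The background lysis of both mismatched and parental targets shows that any such effect is small. The reciprocal pattern also excludes one engineered line simply being fragile.

Alternatively, 13 days of stimulation could exhaust the cells, or residual antibody could obstruct the scFv. Either might lower potency, but substantial killing shows that the cells remain functional, and neither would create antigen selectivity.

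The justified conclusion is that both products kill in an antigen-specific manner that requires receptor signalling, distinguishing PSCA from CD33 on these lines, and that the inserted tag is compatible with recognition. Lysis of half the targets reflects the assay's duration and effector ratio and does not imply partial specificity. The result does not establish recognition at natural antigen densities or safety towards normal tissues, including CD33-positive myeloid cells.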